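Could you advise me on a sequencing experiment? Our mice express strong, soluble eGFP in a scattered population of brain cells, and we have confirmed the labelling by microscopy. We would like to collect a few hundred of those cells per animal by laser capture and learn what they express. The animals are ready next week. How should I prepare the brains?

Treat them with sucrose before freezing, and skip fixative. Untreated frozen brain generally fluoresces poorly, whereas fixing sacrifices RNA yield and integrity. Perfuse 20 ml of PBS followed by 20 ml of 20% sucrose in PBS, soak overnight in cold 30% sucrose in PBS, and freeze in isopentane cooled to −40 °C. Bright cells should remain recognizable after ethanol and xylene, and RIN can exceed 8. Experience across reporters is thin, so prepare one animal first, inspect a fully dried section, and test the RNA left after capture.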